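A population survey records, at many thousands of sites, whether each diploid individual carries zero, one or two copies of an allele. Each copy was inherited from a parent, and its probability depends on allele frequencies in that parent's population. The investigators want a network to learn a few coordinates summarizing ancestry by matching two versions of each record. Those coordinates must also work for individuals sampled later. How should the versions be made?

Flip alleles, unflagged, with probability q drawn uniformly from 0 to 0.99 per version. The rule follows from inheritance: substituting one allele moves a count by one. Hence 0→1 and 2→1 each have probability q, while 1→0 and 1→2 each have probability q/2. Mask only afterward.

Relatives differ through such substitutions, whereas masked copies agree wherever both are visible. Masking may therefore reward recognizing individuals, although that explanation is untested. Alone, even when heavy, it can roughly quadruple classification error. The gap may differ with subtle structure, so compare both on held-out individuals.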